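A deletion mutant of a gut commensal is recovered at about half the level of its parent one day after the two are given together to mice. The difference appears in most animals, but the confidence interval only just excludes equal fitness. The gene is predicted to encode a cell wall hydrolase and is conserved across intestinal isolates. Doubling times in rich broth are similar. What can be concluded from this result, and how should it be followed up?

The result suggests a modest early competitive disadvantage, but its size is uncertain and it cannot yet be attributed to the gene. Conservation does not establish a colonization role, and similar doubling times only argue against a general growth defect.

Start with microscopy in exponential and stationary phase. Hydrolase mutants often form chains, and each chain yields one colony, so increased chaining in the gut could explain a twofold difference. Compare colony counts with strain-specific qPCR on the inoculum and feces.

Then repeat independently with about ten mice per group across several cages, including a complemented strain and swapped markers. Some wall mutants recover in stationary phase, so an overnight inoculum may understate the defect. Compete inocula from each phase before calling the effect small, especially if shape differs between phases. Sample on days 1, 3 and 7, analyzing log ratios normalized to input. A widening gap suggests impaired growth or persistence, whereas a stable one suggests loss in transit, making acid and bile sensitivity the next tests.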